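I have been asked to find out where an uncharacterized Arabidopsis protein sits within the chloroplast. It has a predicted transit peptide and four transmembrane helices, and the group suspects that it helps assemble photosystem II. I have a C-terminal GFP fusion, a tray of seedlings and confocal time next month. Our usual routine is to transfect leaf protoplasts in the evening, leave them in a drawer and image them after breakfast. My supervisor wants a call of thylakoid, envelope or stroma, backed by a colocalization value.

A quick result from the drawer could label a real thylakoid protein as stromal. Chloroplasts keep importing protein in darkness, but delivery to the thylakoids can stall, even for something with four helices. Insertion may need the stronger proton motive force of lit thylakoids, although that explanation is unproven. The thing I most need to arrange is light after transfection.

1. I will grow the seedlings on a reversed cycle of 12 hours light and 12 hours dark. My overnight incubation will then fall in their day, which gives more healthy protoplasts.
2. I will co-transfect an inner envelope marker, since poor overlap with chlorophyll could mean either envelope or stroma. Parallel cells will get a soluble stromal marker.
3. After washing, I will divide each sample in W5 solution between two plates. Both will spend 12 hours at 22 °C, one lit and one dark. No best intensity is known, so I will use the plants' growth light.
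4. I will image about 16 cells per condition, unmix GFP from chlorophyll if I can, and calculate Pearson correlations with chlorophyll and the envelope marker.
5. I will read a chlorophyll value near zero as stroma and one around 0.7 as thylakoid. An envelope protein should follow its marker closely and chlorophyll only weakly.

If GFP moves onto chlorophyll in light while the stromal marker stays distinct, I will make the call from the lit plate. If the plates agree, either will do. The light requirement rests on one overexpressed protein, SCY1, and its truncations, so I need this pair to learn whether ours shares it.

Should everything end up in the drawer by mistake, I can try five hours of light, a less well documented rescue. Adding cycloheximide as the lights go on would test whether existing protein relocates. My report will claim association only, because proving insertion takes biochemistry.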